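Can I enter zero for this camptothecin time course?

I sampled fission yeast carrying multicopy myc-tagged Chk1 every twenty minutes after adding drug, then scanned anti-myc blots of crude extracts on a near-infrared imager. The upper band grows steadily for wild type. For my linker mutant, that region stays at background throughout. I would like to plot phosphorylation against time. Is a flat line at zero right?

Best answer: Label the mutant unresolved for now. Your imager still needs enough shifted protein to distinguish it from the strong main band. Multicopy expression lowers the shifted fraction, and a mutation can lower it beyond detection at every time point. Wild type cannot tell you whether a weaker response would show.

Choose a time when wild type responds strongly. Harvest treated and untreated mutant, wild type, S345A and empty vector, and lyse them cold with phosphatase and protease inhibitors. Immunoprecipitate from about 10 mg of protein each with mouse anti-myc. Divide each eluate between two blots, one for fission yeast Chk1 phospho-S345 and one probed with rabbit anti-myc. Keep both the enrichment and the phospho-antibody, since their separate contributions are unknown.

Even a faint phospho-specific band means yes if the drug reproducibly induces it. If none appears, write "no detectable S345 phosphorylation" for that time, provided that recovery resembles wild type, wild type responds and the negative controls are clean. If recovery is poor, repeat the pull-down.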